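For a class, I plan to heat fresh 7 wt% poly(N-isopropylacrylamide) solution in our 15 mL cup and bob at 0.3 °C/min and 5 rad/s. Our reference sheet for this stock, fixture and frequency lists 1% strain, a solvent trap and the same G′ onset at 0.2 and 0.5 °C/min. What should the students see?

Reading a thermometer during continuous heating can mislead, because it and the sample may warm with different delays. In a cup and bob, fast ramps can put the onset too low, possibly because the sensor is slower. Labs disagree on this, so each setup needs checking across rates. But the error grows with heating rate, and your sheet shows no shift between rates on either side of yours. You are already on the slow plateau.

Go ahead at 0.3 °C/min with the listed settings, and expect the listed onset. Have the students record it as a pre-gel onset, with gelation and clouding expected at higher temperatures.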